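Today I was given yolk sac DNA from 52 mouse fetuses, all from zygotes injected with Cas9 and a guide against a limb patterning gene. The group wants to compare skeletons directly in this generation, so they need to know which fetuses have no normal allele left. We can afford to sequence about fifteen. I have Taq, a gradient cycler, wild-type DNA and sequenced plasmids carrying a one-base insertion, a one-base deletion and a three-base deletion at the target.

Before scoring any fetus, I must test both annealing temperature and magnesium on those plasmids. I want a PCR that sees only wild type, but at 1.5 mM MgCl₂ Taq can amplify small indels even with a primer on the cut. Complete mutants would then appear to retain a normal copy.

For template, I will amplify 400–500 bp around the cut from samples and controls under standard conditions. Anything without a product stays unscored, since a failed reaction and a large deletion look alike.

My inner primer will be 20 bases along the protospacer, ending on the first PAM base to help reject adjacent insertions. Its partner needs a similar Tm and a site 150–200 bp downstream.

The gradient goes in ordinary master mix for 16–30 cycles and includes Tm +4 °C. Other labs get mixed results from temperature alone, so I will judge it by my own controls.

For magnesium, each 25 µl gets 10 mM Tris pH 8.3, 50 mM KCl, 200 µM dNTPs, 0.2–0.5 U Taq and 0.5–1 ng outer product, with MgCl₂ at 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 or 1.5 mM. Nucleotides bind magnesium, so dNTPs and carryover must stay constant. After 1 minute at 95 °C, I will run 40–45 cycles of 95 °C for 15 seconds, annealing near or above Tm for 10 seconds and 72 °C for 40 seconds.

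I will find where wild type drops out and settle just above it, likely at 0.8–1.0 mM, provided it amplifies in triplicate with the mutants blank. Diluting wild type into mutant template will show whether I can catch mosaics at about 1%.

Finally, every fetus gets standard and selective reactions beside wild-type controls. Those with an outer product and no selective band go for sequencing, because an in-frame allele might still work. I may miss indels that spare the five bases before the PAM.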